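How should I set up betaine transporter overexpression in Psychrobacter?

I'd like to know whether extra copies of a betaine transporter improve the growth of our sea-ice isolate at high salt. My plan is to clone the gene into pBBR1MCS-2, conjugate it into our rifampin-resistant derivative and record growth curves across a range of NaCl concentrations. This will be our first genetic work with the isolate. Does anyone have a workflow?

The detail that stands out is that your Psychrobacter has never been given this vector. Some strains don't establish pBBR1MCS-2, though that rests on anecdote. Strain D2 takes it perfectly well, and experience varies from lab to lab. Cloning first could leave you blaming the transporter for a backbone problem, so try your isolate this way.

1. Get pPS-BR now if it's easy to come by. It is pBBR1MCS-2 plus 1.8 kb of replication region from the Psychrobacter plasmid pP32BP2. It's a workable option, though not a demonstrated best one. If you'd have to make it, try the plain vector first.

2. Grow your recipient for a day, then set up a triparental mating for each empty vector. Leave these for two days on LB at 22 °C, along with one control missing the donor and another missing the recipient.

3. Select for three days with kanamycin at 20 µg/ml and rifampin at 50 µg/ml.

4. Check that both controls are bare, that your colonies really are Psychrobacter and that you can get the plasmid back out.

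5. Grow a positive clone without antibiotic and replica plate it to see how well the plasmid is kept. Use kanamycin in all your salt cultures, including the empty-vector control. The stability of pPS-BR is an open question, and cells that shed the plasmid could mask a benefit.

6. Once you have cloned and transferred the transporter, digest the recovered plasmid to make sure the insert is whole.

Why would a broad-host-range vector fail at all? Most likely its replicon doesn't function in certain hosts, although trouble with transfer, restriction or selection hasn't been ruled out. Why labs disagree is unresolved.

You can choose without settling that. If nothing establishes, verify transfer into a permissive host and look into selection and restriction before switching replicons. If only pPS-BR establishes, clone there. If plain pBBR1MCS-2 establishes, stay with it.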